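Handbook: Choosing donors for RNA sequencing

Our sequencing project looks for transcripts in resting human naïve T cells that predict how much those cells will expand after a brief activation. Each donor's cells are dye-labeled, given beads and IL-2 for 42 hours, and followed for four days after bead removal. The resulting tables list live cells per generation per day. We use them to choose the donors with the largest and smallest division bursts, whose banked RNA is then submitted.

A hurried ranking can reflect IL-2 secretion if cells were left in plain medium, or noise from scarce survivors if IL-2 was simply blocked. Either sends the wrong donors for sequencing.

1. After two washes and a baseline count, replate with 31.6 U/mL IL-2 plus 1 µg/mL basiliximab and 5 µg/mL MQ1-17H12. This step matters most. With CD25 and IL-2 blocked, the excess cytokine preserves cells for late measurements without extending their burst.
2. Run blockers-only and plain-medium controls, which expose the effects of added and secreted IL-2, respectively.
3. Convert absolute counts in generation i to C_i = N_i/2^i, so that large families are not overweighted. Mean division is Σ(i × C_i)/ΣC_i.
4. Pilot the doses, which have only one laboratory's support. Relative to blockers alone, expect greater late ΣC_i but similar Myc decay and similar means wherever counts suffice. Reduce IL-2 if division increases.
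5. Rank donors by their maximum mean in supplemented wells, because it summarizes programmed division. Do not rank survival from those wells alone, as they mask differences in IL-2 production.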